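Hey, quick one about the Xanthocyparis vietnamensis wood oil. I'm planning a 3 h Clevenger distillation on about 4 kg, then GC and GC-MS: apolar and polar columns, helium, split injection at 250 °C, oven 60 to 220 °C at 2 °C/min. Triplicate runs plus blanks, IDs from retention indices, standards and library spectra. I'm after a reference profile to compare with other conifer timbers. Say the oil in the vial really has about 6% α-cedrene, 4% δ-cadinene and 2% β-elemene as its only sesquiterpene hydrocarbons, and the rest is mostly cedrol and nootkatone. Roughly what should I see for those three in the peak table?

I'd first wonder about the β-elemene, because germacrene A rearranges to it in a 250 °C injector and can inflate that peak. But germacrene A is itself a sesquiterpene hydrocarbon, and your stated composition contains none, so there is no precursor to convert. Anything that happened in the still is already reflected in the vial.

Cedrol deserves a thought too, since this tertiary alcohol can dehydrate to cedrenes. If it made up half the oil, about 2% conversion would add one percentage point to α-cedrene. That could happen on a dirty, acidic liner, but with a clean, deactivated liner and a brief split injection I'd expect much less. Your cedrol standard would reveal it.

Detector response is the remaining issue. Flame ionisation responds somewhat more strongly per gram to hydrocarbons than to cedrol or nootkatone, so uncorrected areas may run roughly a tenth high in relative terms, which leaves the pattern intact.

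So I'd expect about 6% α-cedrene, 4% δ-cadinene and 2% β-elemene, perhaps slightly higher as raw flame ionisation area percentages. On a typical apolar column they should be well separated, with β-elemene at a retention index near 1390, α-cedrene near 1410 and δ-cadinene near 1520.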